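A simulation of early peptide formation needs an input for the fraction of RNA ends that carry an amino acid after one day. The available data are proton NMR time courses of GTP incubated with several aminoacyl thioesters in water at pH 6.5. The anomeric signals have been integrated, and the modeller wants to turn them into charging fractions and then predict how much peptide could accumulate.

The acceptor in these spectra carries a multiply charged triphosphate, while the last residue of RNA carries a singly charged phosphodiester. Tracing how the signal arises shows why that matters.

Ester peaks appear when the 2′,3′-diol attacks the thioester. Reactivity seems to follow hydroxyl acidity, and well below the pKa, the ionised fraction is approximately 10^(pH − pKa). If nearby negative charge raises the pKa, less ester should form. This explanation is an inference, but it fits the pattern that 5′-mono-, di- and triphosphates react poorly, while diesters and nucleosides react comparably. GTP data would thus starve the simulation of charged RNA, and GMP would not fix that.

Removing the phosphate exposes the 5′-hydroxyl, but that group is scarcely acylated. Simplifying further fails, since glycerol does not react. The appropriate acceptor is therefore the unprotected nucleoside.

To obtain new inputs, incubate 200 mM thioester, with its amine free, in 0.5–1 M MES at pH 6.5 and room temperature. Use about 20 mM nucleoside, or 2 mM for a poorly soluble one such as guanosine. Collect spectra for a day or longer. Each molecule contributes one H1′ proton, so those integrals give:

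Yield = (2′-ester + 3′-ester + bis-ester) / all nucleoside species.

A simple alanine thioester should give around a fifth to a quarter. If the diol is responsible, 2′-deoxy and 2′,3′-dideoxy controls will barely react.

Next, connect these values to RNA, because close rankings can shift and overhangs or catalytic folds alter yields. Charge a labelled oligonucleotide paired with its complement, which suppresses internal 2′-acylation. Resolve the products on a cold denaturing gel near pH 5, including a duplex with a 3′-phosphate on the labelled strand as a negative control.

Laboratories do not all agree on the phosphate effect, so measure guanosine and its nucleotides under identical conditions before fixing the parameter. For enzymes, organic solvents or strongly activated donors, first compare nucleoside, monoester and diester against a short RNA.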